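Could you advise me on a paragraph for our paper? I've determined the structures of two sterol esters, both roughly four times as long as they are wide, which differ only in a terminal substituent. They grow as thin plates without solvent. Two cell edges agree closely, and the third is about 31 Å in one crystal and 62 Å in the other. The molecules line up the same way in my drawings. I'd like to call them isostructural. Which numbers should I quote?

That doubled long axis catches my eye. With such elongated molecules, it could mean that identical double layers stack differently, or that every second molecule has changed orientation. Put both cells in a common setting and see what distinguishes the two halves of the longer one.

Next, give XPac the corresponding sterol core atoms, keeping its default tolerances. If it returns a 3-D construct, check whether any molecules are left out. Alternate molecules alone can produce that verdict, and a low dissimilarity index describes only those that matched.

Then open Crystal Packing Similarity in Mercury, permit molecular differences, and start at 20% on distances and 20° on angles. Raise the cluster from 15 to 30, since 15 of your esters could fit inside one double layer. Make sure the displayed cluster reaches the adjoining one, and inspect any borderline mismatches.

If nothing is skipped and all 30 superimpose, claim isostructurality, quoting the index, match count, RMSD, atoms and tolerances. If not, your paragraph should identify the common layer or subset and explain how the rest departs from it.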